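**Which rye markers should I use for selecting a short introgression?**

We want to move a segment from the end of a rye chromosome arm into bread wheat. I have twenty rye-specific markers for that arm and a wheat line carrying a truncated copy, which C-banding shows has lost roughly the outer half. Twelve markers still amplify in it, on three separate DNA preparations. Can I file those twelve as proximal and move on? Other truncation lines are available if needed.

**Best answer:** Order the other lines first. Banding describes the truncated chromosome, but PCR also finds distal fragments surviving elsewhere, in every DNA preparation. Wheat 1AL6, for example, keeps some distal markers despite its 0.56 breakpoint, so 1AL3 and 1AL1 should define those bins.

Score your markers and several known distal ones across the lines, sorted by breakpoint. Anything absent from a longer arm must be absent from all shorter arms. If one line repeatedly breaks that rule for several markers, assign bins without it. Until then, keep your twelve as unresolved candidates.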